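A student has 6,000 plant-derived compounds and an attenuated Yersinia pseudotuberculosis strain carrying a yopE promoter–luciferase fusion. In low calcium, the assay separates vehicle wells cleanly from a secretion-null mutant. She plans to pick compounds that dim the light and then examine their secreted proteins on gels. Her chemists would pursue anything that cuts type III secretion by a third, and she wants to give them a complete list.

**1. Will her plan find the compounds the chemists want?**

It may find only the strongest. Blocking secretion dims the reporter through feedback on transcription, which appears to need about 70% inhibition or more. A compound giving 30–50% can leave the light unchanged and never reach a gel. Relaxing the cutoff is unlikely to help, and qPCR depends on the same feedback. Her clean controls show only that she can detect a complete block.

**2. What should she run instead?**

She should measure secretion for all 6,000 compounds. The feedback threshold rests on few compounds, so she should first titrate known inhibitors, including a partial one, and plot each readout against secretion on gels.

For the screen, she pregrows a YopM–β-lactamase strain in low calcium at 26 °C and dispenses 25 µl per well into 384-well plates. She adds compounds at about 50 µM, incubates for two hours at 37 °C, and centrifuges. She mixes 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin and reads absorbance (A) at 490 nm after 30 minutes. Accounting for cell density, she calculates:

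Inhibition = 1 − (A_compound − A_null)/(A_vehicle − A_null)

She sets the cutoff from replicate noise, aiming to detect about 30%, and keeps reproducible hits however brightly they glow.

**3. How should she follow up the hits?**

She excludes toxicity and β-lactamase inhibition, then checks native effectors and translocators on gels. She retests hits that lower expression at 37 °C in high calcium, where feedback is off, with an lcrF deletion to show that the signal can fall further. A decrease confined to low calcium suggests feedback. A decrease in both media suggests an expression effect, which calls for checking unrelated genes and virulence plasmid copy number. Finally, she tests translocation into host cells and inspects them for toxicity. Finding compounds that block only translocation would require a cell-based primary screen.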